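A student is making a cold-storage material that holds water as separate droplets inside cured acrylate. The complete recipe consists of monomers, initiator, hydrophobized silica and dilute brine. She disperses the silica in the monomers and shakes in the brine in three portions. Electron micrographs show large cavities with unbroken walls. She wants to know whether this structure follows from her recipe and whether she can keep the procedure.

Particles anchor around droplets and stabilize the monomer films between them. Curing turns those films into walls, so sealed cavities are the expected result, and they suit her purpose.

Addition order becomes delicate when a little surfactant must open such walls. It then goes in, diluted with monomer, before the last water, since premixing risks separation and final addition risks closed pores. Experience with that timing varies, so it needs local testing.

Her recipe contains no surfactant to time. She should continue as before and weigh samples over time to check water retention.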